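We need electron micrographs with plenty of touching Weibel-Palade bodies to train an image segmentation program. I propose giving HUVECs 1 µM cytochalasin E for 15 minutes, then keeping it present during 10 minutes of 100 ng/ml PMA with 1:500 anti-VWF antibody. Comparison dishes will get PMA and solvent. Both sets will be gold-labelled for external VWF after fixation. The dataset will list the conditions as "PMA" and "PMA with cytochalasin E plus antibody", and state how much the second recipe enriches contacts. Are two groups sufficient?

Two groups are sufficient for that statement. Trouble arises when someone regards anti-VWF antibody in the stimulation medium as a mere label and attributes the extra contacts to cytochalasin E. In PMA-stimulated HUVECs the large increase takes both agents, with none from the drug alone and only a little from antibody alone. A claim about the drug would require a comparison without antibody during stimulation.

You name both agents as the treatment and ask what the whole recipe yields. PMA with solvent is the proper control for that, and single-agent groups would not change your enrichment figure.

Keep the medium pH equal, apply the same labelling to both sets after fixation, and cut serial sections. Have the images scored blind across three or more independent preparations, using fields chosen without regard to contacts. For each condition, calculate the fraction of fused granules that touch another, then take the ratio of the two fractions. Expect something like a half with the combination and a tenth without it.

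Go ahead with your two conditions and release the dataset under the names you propose.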